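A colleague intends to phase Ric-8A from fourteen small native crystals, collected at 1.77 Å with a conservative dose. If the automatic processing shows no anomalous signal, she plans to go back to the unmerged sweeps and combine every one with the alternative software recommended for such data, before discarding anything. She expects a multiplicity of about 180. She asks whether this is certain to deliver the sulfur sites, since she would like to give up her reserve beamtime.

It is the right plan, provided the software is phenix.scale_and_merge, but success is not certain. The effect itself is clear in lightly damaged Ric-8A. Mostly default AIMLESS flattens the anomalous correlation and leaves SHELXD with hardly a correct site, while Phenix can turn those very measurements into a merge that gives around nine sites in ten.

There still has to be enough signal to preserve. Ric-8A merges solve with multiplicity of roughly 250 upward and I/σ above roughly 125, and fail when both are around 60–70. Those figures are as Phenix reports them, with Friedel mates counted separately, so she should check how her 180 is counted. It falls between the two ranges, and neither is a cutoff. High multiplicity goes together with long sweeps from very isomorphous crystals, so quality may be just as important as the count.

I recommend this order of work.

1. Merge all fourteen in phenix.scale_and_merge, including those with no individual correlation. Prefer a subset only if it is clearly better.
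2. If some sweeps are much shorter than others, change minimum_datafile_fraction from 0.30 to 0.05 so that they are used.
3. Inspect the half-set anomalous correlation, and place the resolution limit where d″/σ declines to about 1.3–1.4.
4. Run as many as 10,000 SHELXD trials after SHELXC. Look for solutions standing apart in CCall and CCweak, and validate them through density modification.
5. If the signal is good but the search fails, use PRASA, or phenix.autosol with all data to about 3.4 Å enforced. A failure of stand-alone HySS in particular does not condemn the merge.

She should hold the reserve beamtime until she has an interpretable map. If the Phenix merge stays weak, she should use it for long helical sweeps at low dose on her finest crystals.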